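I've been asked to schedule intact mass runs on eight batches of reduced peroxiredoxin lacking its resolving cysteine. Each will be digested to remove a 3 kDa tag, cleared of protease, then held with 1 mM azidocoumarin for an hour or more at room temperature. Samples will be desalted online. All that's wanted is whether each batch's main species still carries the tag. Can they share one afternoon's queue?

Salt suppression would be my first worry, but online desalting covers it. A reactive cysteine waiting in concentrated reagent gives me more pause, because that can create forms that the original batch never held. Millimolar azidocoumarin can modify this thiol within an hour without copper or alkyne, producing a sulfenamide at the azide's mass minus N₂ and a peak at −32 Da. It may well happen here.

To mislead me, though, it would have to make tagged protein resemble untagged, or the reverse. Shifts of a few hundred daltons can't bridge 3,000, and digestion ends before the dye arrives. So I'll book a single queue, run each batch once, and read whether its main cluster of peaks lies near the tagged or the cleaved mass.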